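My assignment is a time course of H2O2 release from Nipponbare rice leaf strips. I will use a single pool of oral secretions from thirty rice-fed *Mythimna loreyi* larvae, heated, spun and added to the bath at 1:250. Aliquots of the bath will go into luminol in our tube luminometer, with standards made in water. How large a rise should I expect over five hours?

Variation among caterpillars comes to mind first, but one pool gives every strip the same stimulus. What bothers me more is that the samples will contain a digestive fluid that the standards never see. When a sample's background hampers the readout, clean calibration translates the lost signal into missing analyte. Microbiologists meet something like it when sour, lactate-laden broth collapses the fluorescence of their sensor bacteria, for unexplained reasons, and real membrane damage goes unnoticed.

In my tubes, the troublesome background is the secretion itself. It lowers luminol output even at 1:500, probably by quenching, and I would be using twice that concentration. Heating is unlikely to help. I should expect little or no apparent rise, even from strips making plenty of peroxide.

The useful fact about this system is that dialysis relieves the suppression while leaving elicitor activity behind. I will skip the heat and load the supernatant into 3.5 kDa tubing, starting with a night in several changes of cold water. If recovery of a 2 µM H2O2 spike remains well below that in water, I will dialyze longer. The contents will go onto strips at 1:100, corrected for swelling, with readings just before addition and one, three and five hours later, alongside water-treated strips.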